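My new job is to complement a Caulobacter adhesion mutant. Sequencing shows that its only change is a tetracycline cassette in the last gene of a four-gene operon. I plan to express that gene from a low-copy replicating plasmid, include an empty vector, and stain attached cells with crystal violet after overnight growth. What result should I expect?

A stray mutation would be the obvious worry, but the sequence excludes it.

I am introducing DNA that duplicates part of a damaged locus, which gives it a chance to recombine and fix more than I meant it to. With an insertion early in an operon, a plasmid holding one gene can apparently restart the silenced genes behind it. Every clone may then recover, with the credit going to the wrong gene.

That mistake requires later genes for the cassette to silence, and mine sits in the final one. Even if the plasmid integrated or repaired the locus, it would be restoring the very gene I am testing.

So I expect staining to return towards the wild-type level with the gene, and to stay low with the empty vector. I will run the ordinary comparison, without downstream expression assays or locus mapping, and read rescue as evidence that this gene is needed for adhesion.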